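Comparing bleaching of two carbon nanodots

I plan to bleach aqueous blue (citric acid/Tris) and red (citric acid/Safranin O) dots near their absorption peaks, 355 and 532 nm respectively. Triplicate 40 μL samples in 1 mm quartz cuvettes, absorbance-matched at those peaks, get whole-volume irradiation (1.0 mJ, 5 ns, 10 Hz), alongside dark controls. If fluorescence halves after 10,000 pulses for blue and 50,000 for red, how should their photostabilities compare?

The samples have matched absorbance, volume and pulse energy, so they initially absorb the same energy per pulse. Provided the dark controls stay steady, the red dots take about five times as much energy to lose half their fluorescence.

Bleaching is usually compared per absorbed photon. A 1.0 mJ pulse contains about 1.8 × 10¹⁵ photons at 355 nm and 2.7 × 10¹⁵ at 532 nm. The red sample therefore absorbs 1.5 times as many photons per pulse, and roughly 7.5 times as many before its fluorescence halves.

Could the blue dots fare worse simply because they alone receive ultraviolet photons, at 3.5 eV against 2.3 eV? That energy may contribute to their bleaching, but it is also what they need in order to fluoresce. It would make the comparison unfair if one dot were driven far above its working absorption band, whereas here each is excited near its own peak. A shared wavelength would be less informative, since the blue dots would barely absorb 532 nm light, and 355 nm would excite the red dots outside the band you intend to use.

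With each excited at its own peak under these pulsed conditions, the red dots are the more photostable, by about fivefold in pulses or delivered energy and roughly 7.5-fold in absorbed photons.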